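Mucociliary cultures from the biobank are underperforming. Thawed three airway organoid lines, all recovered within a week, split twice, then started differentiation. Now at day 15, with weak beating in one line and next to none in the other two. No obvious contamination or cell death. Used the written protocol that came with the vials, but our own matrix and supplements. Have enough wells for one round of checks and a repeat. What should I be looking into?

My best bet is that they need more time, with your supplements as the main suspect if they don't improve. Day 15 is early, as widespread beating often takes 21 to 28 days or longer and varies between donors. Keep most wells going while you check.

Compare your medium with the protocol, including stock concentrations and what the base already contains. Carrying over expansion levels of EGF, Noggin or A83-01 can hold back differentiation, depending on the recipe. Retinoic acid degrades readily, and some B27 lacks vitamin A. If retinoic acid or DAPT is specified, use fresh stocks, protect them from light and feed every two days.

Matrix and density come next. A different product, diluted gel or crowded domes can leave organoids solid or flattened onto the plastic. Match the specified type and protein concentration, and start with well-spaced organoids that have lumens. Check the lines' origin too, since nasal organoids often stay solid, which probably leaves little room for cilia. Less likely, the lines have lost capacity, so ask the biobank for passage numbers and their usual time to beating.

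For your round of checks, first film at 37 °C and at least 100 frames per second, focusing inside the lumen, because cooling and trapped mucus can hide beating. Then stain a well per line for acetylated tubulin, FOXJ1, KRT5 and MUC5AC, and test spent medium for mycoplasma. Plentiful cilia point to an imaging or mucus problem, while FOXJ1 with few cilia suggests waiting. Mostly KRT5 cells without FOXJ1 suggests that differentiation hasn't started, and abundant MUC5AC indicates a secretory bias.

If there's little progress by day 28, repeat with your best line and one poor line, comparing your reagents with the biobank's exact ones. If wells allow, swap medium and matrix separately, and add an arm with 10 µM DAPT for the second week, since Notch inhibition favours ciliated cells. If yours are nasal and solid, try opening the lumens with four days in Advanced DMEM/F-12 containing only 1% each of HEPES, GlutaMAX and penicillin/streptomycin, before PneumaCult-ALI plus 10 µM DAPT. This may not work in every lab, so compare lumens and beating against a direct switch. Should the repeat fail, request earlier passages or move to Transwells in PneumaCult-ALI, which also tests whether the lines can still ciliate.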